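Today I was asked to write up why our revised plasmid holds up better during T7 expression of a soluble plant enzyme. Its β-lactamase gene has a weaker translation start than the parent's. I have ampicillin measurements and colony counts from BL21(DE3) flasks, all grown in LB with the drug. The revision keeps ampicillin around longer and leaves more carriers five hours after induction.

I cannot credit longer selection yet, because making less β-lactamase also lightens the cells' load. I need both plasmids grown with and without ampicillin, induced and uninduced. Every few hours I will divide selective by plain-agar counts, using plates that kill only plasmid-free cells, and subtract the parent's retention from the revision's. If that gap narrows without ampicillin, selection contributes. If it stays about the same, longer selection is not the explanation, and I will describe reduced burden as likely but unproven.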